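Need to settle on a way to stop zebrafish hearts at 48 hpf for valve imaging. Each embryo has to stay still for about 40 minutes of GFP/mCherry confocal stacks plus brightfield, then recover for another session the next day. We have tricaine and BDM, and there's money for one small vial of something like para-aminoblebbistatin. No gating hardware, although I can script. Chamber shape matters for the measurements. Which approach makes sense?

I'd use ordinary tricaine anesthesia plus BDM, which acts quickly and washes out well, and pilot it before buying anything.

- Raise embryos in 0.003% PTU from about 24 hpf if pigment interferes, and mount in 1% low-melt agarose with 0.016% buffered tricaine.
- Try fresh BDM at 10, 20 and 40 mM on about five embryos each, at 28°C. Take the lowest dose that holds for 40 minutes.
- Arrest each embryo just before imaging, then free it, rinse three times and confirm that circulation returns.
- Compare heart rate, edema and valve shape the next day with unarrested siblings, since valve development depends on flow.

Any arrest changes chamber shape by removing normal loading. Record a short brightfield movie beforehand, and compare its diastolic dimensions with those at the start and end of arrest.

If BDM gives drifting dimensions or poor recovery, buy para-aminoblebbistatin and titrate from about 10 to 100 µM, allowing for slower onset and checking washout. It tolerates GFP imaging, whereas plain blebbistatin is phototoxic under blue light. I'd avoid 40 minutes of heart-stopping tricaine doses in embryos you need tomorrow.

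If you need true beating geometry, script retrospective gating: record several beats per plane and align their phases afterward. That needs no gating hardware, but does need roughly 70 frames per second or more.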